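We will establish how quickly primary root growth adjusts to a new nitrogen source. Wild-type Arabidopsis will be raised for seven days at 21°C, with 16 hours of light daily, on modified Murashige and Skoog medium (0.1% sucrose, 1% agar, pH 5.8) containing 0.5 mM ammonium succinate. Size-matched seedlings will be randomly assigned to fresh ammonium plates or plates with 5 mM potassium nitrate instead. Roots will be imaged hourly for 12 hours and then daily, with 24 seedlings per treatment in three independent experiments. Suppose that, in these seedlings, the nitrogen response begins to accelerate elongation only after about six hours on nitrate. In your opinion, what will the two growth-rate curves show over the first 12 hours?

Each curve will combine the effects of handling, time of day and medium. Lifting a seedling onto fresh agar can slow elongation briefly, and recovery could resemble a delayed stimulation. Here, however, the ammonium seedlings are also moved to fresh plates, so handling and daily rhythms appear in both curves and largely cancel in their difference.

A stress peculiar to the nitrate plates would not cancel. Adding 5 mM potassium nitrate contributes about 10 milliosmoles per litre, while removing the ammonium succinate subtracts about 1.5. The net step is roughly 0.02 MPa, compared with root cell turgor of roughly 0.5 MPa. Growing cells adjust to such a small step within minutes to tens of minutes, and a disturbance lasting hours would require one several times larger. Sucrose, agar and starting pH are unchanged, and 5 mM nitrate is an ordinary nutrient supply. Any osmotic effect should therefore be slight and confined to about the first interval, with little ability to create or conceal an acceleration at six hours.

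Resolution could also blur the onset. At a rough elongation rate of 150 to 300 micrometres per hour, a 20% increase adds 30 to 60 micrometres per interval. That is measurable with ordinary magnified imaging and 24 tracked roots per treatment, although a gradual rise will become convincing somewhat after it begins.

The two curves should run together for approximately the first six hours, possibly sharing an early dip and recovery. The nitrate curve should then climb above the ammonium curve, with separation probably visible by about seven to nine hours and clearer by twelve. The point at which they begin to diverge is a fair estimate of the response delay, to within an hour or two.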